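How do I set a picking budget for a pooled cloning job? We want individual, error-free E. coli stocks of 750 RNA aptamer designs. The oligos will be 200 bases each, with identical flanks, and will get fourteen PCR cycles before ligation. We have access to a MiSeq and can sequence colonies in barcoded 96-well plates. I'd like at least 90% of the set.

Best answer: Start from the fact that hundreds of different sequences must get through the same handling. Uniform treatment needn't give uniform yield, and whatever comes through poorly surrenders its share to the rest. In probe-based RNA assays, even probes for one gene can differ a hundredfold in counts, possibly through binding or accessibility.

For you, the handling includes ligation, transformation and plating. A budget based on equal shares, or on MiSeq reads of the PCR product, could run out with many aptamers still missing.

Cloning can skew a well-balanced pool severely despite matching lengths and flanks. We don't know why. Amplicon simulations are therefore best cases, overshooting by something like 10 to 45 percentage points, though the evidence is narrow.

Spend the MiSeq run on the transformants. Keep outgrowth short, scrape plates with many more colonies than you could pick, and minimise amplification. Simulate from those counts, using a few dozen pilot clones to estimate errors and unusable picks. Then pick from reserved plates in batches. Depleted designs scarcely respond to more picking, so stop and remake them once each new find costs more than resynthesis.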